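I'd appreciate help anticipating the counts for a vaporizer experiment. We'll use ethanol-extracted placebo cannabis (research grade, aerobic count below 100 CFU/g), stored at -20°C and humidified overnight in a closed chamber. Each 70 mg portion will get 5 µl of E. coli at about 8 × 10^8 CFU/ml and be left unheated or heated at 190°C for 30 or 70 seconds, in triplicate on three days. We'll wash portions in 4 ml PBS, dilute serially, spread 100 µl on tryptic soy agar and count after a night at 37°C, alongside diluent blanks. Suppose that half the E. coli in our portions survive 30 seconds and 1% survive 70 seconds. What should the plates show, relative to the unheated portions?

I'll start with the inoculum: 5 µl at 8 × 10^8 CFU/ml is 4 × 10^6 CFU per portion. Washed into 4 ml, that gives 10^6 CFU/ml, or 10^5 per undiluted plate at full recovery.

Could the cannabis's own flora obscure the survivors on nonselective agar? At below 100 CFU/g, each portion brings fewer than seven organisms, against 40,000 E. coli surviving the longest heating. Overnight humidification would have to multiply them roughly a thousandfold to matter, which is unlikely in merely humidified material.

I also wonder about plant antimicrobials carrying over, but ethanol extraction removes most cannabinoids and terpenes, E. coli is fairly insensitive to them, and washing dilutes what remains. Some cells will stick to the plant material, but the unheated portions share that loss, so it should largely cancel.

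I therefore expect the plates to track survival, at about 50% of the unheated count after 30 seconds and 1% after 70 seconds. At the 10^-3 dilution, that means roughly 100 colonies unheated, 50 after 30 seconds and one after 70 seconds. I'd count the 70-second samples at 10^-1, where there should be about 100. Incomplete recovery would lower all these proportionally, and the blanks should be clear.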